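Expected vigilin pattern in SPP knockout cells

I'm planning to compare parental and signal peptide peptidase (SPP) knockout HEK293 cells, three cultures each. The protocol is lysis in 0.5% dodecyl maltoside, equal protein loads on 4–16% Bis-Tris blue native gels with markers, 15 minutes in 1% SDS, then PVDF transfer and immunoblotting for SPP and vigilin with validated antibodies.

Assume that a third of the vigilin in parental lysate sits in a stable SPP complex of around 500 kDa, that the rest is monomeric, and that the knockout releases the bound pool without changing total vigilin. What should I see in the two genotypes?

I'll begin with the bookkeeping. Parental cells have one part bound vigilin to two parts free. Releasing the bound part gives three parts free, so the monomer should rise by half.

If that prediction failed despite good markers, equal loads and validated antibodies, I would look first at transfer and detection. A 500 kDa complex might leave the gel less efficiently than the monomer, or conceal its vigilin epitope. But the SDS soak is there to loosen complexes and expose epitopes, and losing the band would require an almost complete, selective failure. A modest bias is more plausible, and it would distort the apparent bound fraction without affecting the comparison of monomer between genotypes.

Further back, detergent or Coomassie could have separated the complex, making both genotypes look monomeric. That would take extensive dissociation, however, and dodecyl maltoside is mild and the complex is stipulated to be stable in the lysate. I have no particular reason to expect it.

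So I expect two vigilin bands in parental cells: roughly a third of the signal near 500 kDa, comigrating with SPP, and two thirds as monomer. Vigilin is about 140 kDa, although its position against native markers may differ. In the knockout, the 500 kDa vigilin band should disappear and the monomer should be about 1.5 times as intense within the blot's linear range, with total vigilin unchanged. All specific SPP bands, including any vigilin-free forms seen in parental cells, should also disappear.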